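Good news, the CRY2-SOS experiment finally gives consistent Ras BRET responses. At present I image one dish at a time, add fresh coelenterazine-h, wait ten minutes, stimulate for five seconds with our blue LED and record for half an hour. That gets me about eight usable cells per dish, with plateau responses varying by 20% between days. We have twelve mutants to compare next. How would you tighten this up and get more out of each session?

I'd move to multiwell glass-bottom chambers and include wild type in every run. A 20% spread between days is ordinary, and a matched reference should cancel much of it.

- Cycle through four to six positions every minute or so if you have a motorized stage. Stagger substrate additions to preserve your ten-minute wait, and check that blue light doesn't activate neighboring wells.
- Truncate your existing traces at 10 or 15 minutes. If the plateau estimates hold, shorten the recordings.
- Make single-use aliquots from one coelenterazine-h lot, measure LED power at the sample daily, and fix transfection timing, starvation and temperature.
- Use the shortest pulse that reliably saturates the response, so small power changes won't matter.
- If your donor is RLuc8, pulse a sensor-only well too. Five seconds near 440 nm can dim the donor and inflate the ratio for up to two minutes, distorting the rise but sparing later plateaus. If that well responds, try 490 nm starting at 100 ms, or exclude those frames.
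- Test each mutant in at least three independent transfections, in randomized order, with a CRY2-only control each day. Analyze well means with day as a blocking factor.

Report baseline BRET alongside the change, because an already active mutant can look unresponsive. Compare cells within the same expression range, taking fluorescence images afterward to avoid activating CRY2.

If you only need average plateaus, a white 96-well plate, blue LED array and BRET reader would be better still, fitting all twelve mutants and controls in triplicate. Validate that with wild type, then save the microscope for mutants with interesting kinetics.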